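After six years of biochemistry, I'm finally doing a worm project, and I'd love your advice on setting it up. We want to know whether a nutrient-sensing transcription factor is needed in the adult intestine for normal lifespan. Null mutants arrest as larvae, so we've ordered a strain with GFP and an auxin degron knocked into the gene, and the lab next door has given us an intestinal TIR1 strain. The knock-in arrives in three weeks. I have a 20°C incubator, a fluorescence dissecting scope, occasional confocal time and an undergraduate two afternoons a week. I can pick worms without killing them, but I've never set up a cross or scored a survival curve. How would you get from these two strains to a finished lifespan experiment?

I'd make the double homozygote and start auxin in young adults. While waiting, practise scoring wild types and generate TIR1 males by heating L4s at 30°C for five to six hours.

Cross ten male offspring with three knock-in L4s. Single F1s, then F2s, and PCR genotype both loci, expecting one in sixteen if unlinked. Freeze the line and confirm intestinal GFP loss by confocal, since gut granules autofluoresce. Tagging can shift the starting level, so also compare expression in the untreated double and TIR1 alone, using an antibody against the native protein or RT-qPCR as a proxy.

Compare lifespans of the double and TIR1 alone on 1 mM auxin or vehicle, adding untreated knock-in to separate tag effects from auxin-independent degradation. Use 100 synchronised worms per condition across four plates, in darkness at 20°C.

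Transfer daily during egg laying, then score touch responses every other day, censoring lost, bagged or ruptured animals. Have your undergraduate pour and blind plates. Run three replicates, analysed by Kaplan-Meier and log-rank, and allow four months.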